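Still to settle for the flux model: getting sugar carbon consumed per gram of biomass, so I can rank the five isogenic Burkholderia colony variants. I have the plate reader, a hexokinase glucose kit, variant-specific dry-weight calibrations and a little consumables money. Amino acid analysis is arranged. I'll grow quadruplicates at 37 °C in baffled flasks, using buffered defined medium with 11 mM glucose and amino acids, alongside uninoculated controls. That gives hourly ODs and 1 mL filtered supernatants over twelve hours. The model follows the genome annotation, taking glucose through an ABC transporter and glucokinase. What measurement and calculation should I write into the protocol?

The hexokinase kit reports glucose remaining in the medium, whereas the model needs carbon taken into cells. Would the same fall in glucose mean the same uptake in all five variants?

Not necessarily. Many Burkholderia oxidize glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate outside and be consumed later. The kit sees neither, so it would count their carbon as consumed while it is still in the flask. An annotated transporter and glucokinase do not exclude this route, and isogenic colony variants can differ in its regulation. A strong oxidizer could therefore top the ranking while importing comparatively little.

Would anything already planned expose that? Uninoculated flasks cover evaporation and abiotic loss, but have no oxidizing cells, and the buffer could hide the acidification. Other differences are better covered: individual dry-weight calibrations address light scattering, and amino acid analysis accounts for the other carbon source.

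Could endpoint samples settle it? The acids might peak and disappear within twelve hours, distorting the growth-phase estimate without leaving a final trace. The hourly filtrates already provide the right material, so the consumables money is best spent on them.

Write in measurement of glucose, gluconate and 2-ketogluconate in the same filtrates, at inoculation and at several points spanning each variant's exponential growth. Use an enzymatic gluconate kit on the plate reader, and send aliquots for HPLC against a 2-ketogluconate standard, since that kit will not cover it. If both acids are negligible beside the glucose drop, glucose alone will serve. Otherwise, net sugar consumed is the fall in glucose minus the rises in both acids, all in mmol per litre and corrected against the uninoculated flasks.

Multiply by six for mmol carbon, plot against dry biomass formed in grams per litre, and rank the variants by the slope, fitting each flask separately. Multiplying that slope by specific growth rate gives the model its uptake in mmol carbon per gram per hour.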